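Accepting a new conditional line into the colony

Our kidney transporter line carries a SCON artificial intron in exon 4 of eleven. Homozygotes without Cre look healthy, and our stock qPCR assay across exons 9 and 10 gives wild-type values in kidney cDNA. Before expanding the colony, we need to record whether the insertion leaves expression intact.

1. Quantify the junction between exon 4's post-cassette portion and exon 5 in wild-type, Cre-negative and recombined kidneys. The cassette's donor can splice straight to exon 5, dropping that portion from some transcripts before Cre and essentially all afterwards.
2. Compare this with the stock assay, which also counts defective transcripts. A lower percentage of wild type at the new junction supports skipping.
3. Confirm that losing the portion shifts the frame, or choose another site, because an in-frame product might function.
4. Repeat for every allele, since outcomes vary and nobody knows how common skipping is.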